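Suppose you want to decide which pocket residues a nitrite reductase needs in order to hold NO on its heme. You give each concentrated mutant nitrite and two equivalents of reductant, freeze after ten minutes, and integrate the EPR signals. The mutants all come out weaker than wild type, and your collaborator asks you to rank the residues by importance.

That ranking would confuse capacity with speed and leakage. Nitrosyls lose NO, and your scant reductant cannot keep replacing it. So reduce anaerobically for half an hour, then add thirty equivalents of an NO donor, diethylamine NONOate, to force NO back on. Occupancy may double or triple. Now cap the tube and wait another hour, because reduction apparently follows sluggish release of the proximal ligand. With a thirty-minute half-life, ten minutes gets you only a fifth of the way. Timing varies, so find each mutant's optical plateau before interpreting any difference.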